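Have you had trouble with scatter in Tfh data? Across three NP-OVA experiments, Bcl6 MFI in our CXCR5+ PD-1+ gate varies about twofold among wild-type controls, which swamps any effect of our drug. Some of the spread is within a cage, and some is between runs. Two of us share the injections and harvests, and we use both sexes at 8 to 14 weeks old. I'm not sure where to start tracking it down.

Twofold scatter in raw Bcl6 MFI is common. My bet is fixation and staining differences between runs, plus injection variability within cages.

Start with your existing files. Apply one gating template and divide each mouse's Tfh Bcl6 median by that of its naive CD4 cells, provided the latter is comfortably above zero. Plot this by run, injector, harvester, sex and age. If normalization brings the runs together, suspect staining or instrument settings. If low mice also have small nodes and few GC B cells, suspect delivery. Try a tighter PD-1hi CXCR5hi gate too, since a broad gate mixes Bcl6-bright GC-Tfh with dimmer cells. Even that gate can carry only intermediate Bcl6 before GCs form. This may not hold for NP-OVA, so check any remaining scatter against harvest day and GC B cell numbers.

Next, have both of you process halves of one immunized suspension and acquire them together, which isolates handling differences.

For the next experiment, stain equal cell numbers (say 2 million), time fixation exactly, use single antibody and buffer lots, and set the cytometer with beads. Have one person inject and the other harvest, always on the same day after immunization. If you use alum, remix before each injection because it settles quickly. Narrow ages to 8 to 10 weeks and balance the sexes across treatments.

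Most importantly, put drug and vehicle mice in every run and include run in the analysis. If MFI remains noisy, make GC-Tfh frequency and number your main readouts, harvesting once GCs are established.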